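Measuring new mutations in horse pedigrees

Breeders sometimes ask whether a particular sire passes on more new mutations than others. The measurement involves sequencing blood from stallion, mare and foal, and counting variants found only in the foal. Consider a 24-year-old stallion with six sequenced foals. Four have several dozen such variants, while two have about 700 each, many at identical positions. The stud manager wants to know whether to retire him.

The shared positions are the telling detail, since independent mutations rarely coincide. Both foals may have inherited a haplotype deleted from a clone dominating the stallion's blood, which routine filters can miss. Plot the variants by location. If they occupy one region, check whether he lacks heterozygosity there relative to other horses, then recount without it. Ordinary totals for his age give no grounds for inferring a raised germline rate. Equine evidence is thin, so verify with his hair-root DNA, which should carry the supposedly new alleles.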